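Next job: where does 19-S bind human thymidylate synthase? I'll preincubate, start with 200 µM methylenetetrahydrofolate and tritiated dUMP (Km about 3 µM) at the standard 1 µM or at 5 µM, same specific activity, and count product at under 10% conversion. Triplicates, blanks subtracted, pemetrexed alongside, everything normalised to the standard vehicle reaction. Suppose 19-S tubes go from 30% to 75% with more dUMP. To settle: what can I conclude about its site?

Let's follow the tritium. Assuming the usual 5-labelled dUMP, each turnover releases it into water, charcoal removes the unreacted nucleotide, and we count the supernatant. Blanks cover stray label and nucleotide that escapes the charcoal. Specific activity is constant, so a count means the same amount of product in every tube, and under 10% conversion we lose little to substrate depletion. Our counts therefore track rate.

Then we divide by the vehicle reaction at 1 µM dUMP, and we have to ask what extra substrate does without any drug. With a Km of 3 µM, the enzyme runs at 1/4 of its maximum at 1 µM and 5/8 at 5 µM. That is a 2.5-fold rise, so vehicle at 5 µM would read about 250%. Our 19-S tubes also rose 2.5-fold, which means ordinary saturation accounts for the whole apparent rescue. We have 30 out of 100 and 75 out of 250, or 70% inhibition both times.

Would real competition have looked different? A purely dUMP-competitive inhibitor leaving 30% at 1 µM would raise the apparent Km to about 12 µM and read roughly 115% at 5 µM. We fall well short, although that comparison leans on the quoted Km. Preincubation could also hide competition if 19-S comes off slowly. Pemetrexed cannot supply the missing denominator, and its counts may rise too, even though it occupies the folate site.

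So we have no evidence that dUMP displaces 19-S, and we cannot assign its site. The numbers look noncompetitive with dUMP over this range, which leaves the folate site, another site or slowly reversible binding open. We should run vehicle at every substrate concentration and normalise to it, vary dUMP more widely, and separately vary methylenetetrahydrofolate well below 200 µM, with pemetrexed as the folate-competitive reference. Time courses with and without preincubation will show whether those kinetic fits can be trusted.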